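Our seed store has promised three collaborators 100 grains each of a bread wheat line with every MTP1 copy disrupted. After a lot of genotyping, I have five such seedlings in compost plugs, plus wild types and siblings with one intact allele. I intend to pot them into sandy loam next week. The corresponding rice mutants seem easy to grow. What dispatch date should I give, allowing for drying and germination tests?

Hold off on a date, because that potting plan is likely to leave you with empty ears. Rice is a poor guide here. Wheat without MTP1 lets surplus zinc pass through its nodes into the flowers, and ordinary compost makes both anthers and carpels sterile. In sandy soil with only 20 mg/kg zinc, plants can reach full height yet set no selfed seed.

Use this schedule instead.

1. This week, break open the plugs and wash the roots until no compost remains. An intact plug would keep supplying zinc. Replant in half sand and half perlite by volume, with wild types beside them.
2. Mix a solution whose zinc is limited to 0.005 µM ZnSO₄. The major salts are 5 mM KNO₃, 2 mM NaNO₃, 1.5 mM Ca(NO₃)₂, 1 mM MgSO₄ and 0.5 mM KH₂PO₄. The minor ones are 25 µM FeEDTA, 5 µM KCl, 1 µM H₃BO₃, 0.6 µM MnCl₂, 0.2 µM CuCl₂ and 0.1 µM Na₂MoO₄. Hold the pH at 5.8 with 2.5 mM MES.
3. Give this every Monday, Wednesday and Friday until the plants mature.
4. Shortly before pollen shed, check for anthers about 4 mm long and pollen that goes black in iodine. A red Alexander stain alone does not prove viability.
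5. Should those checks fail, have the anthers analysed before revising the solution. Zinc above roughly 230 mg/kg points to continuing toxicity.
6. Keep the siblings with one intact allele in compost as insurance. Only a few percent of their offspring may be full knockouts, so allow 30 or more seeds per plant required.

Experience with this rescue is slight and confined to one background. Once your knockouts are filling grain like the wild types, quote the expected harvest date plus your normal drying and testing time. Send the growing instructions with each packet.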